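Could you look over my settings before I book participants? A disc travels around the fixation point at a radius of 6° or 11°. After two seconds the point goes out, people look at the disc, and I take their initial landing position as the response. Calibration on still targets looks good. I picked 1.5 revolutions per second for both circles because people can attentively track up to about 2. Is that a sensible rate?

Set your ceiling from the lowest acceptable saccade gain, meaning amplitude over radius. Even with preview, eyes fall short at easily tracked speeds, probably by about 40% on your larger circle. For gain g, allow a linear speed of −100 ln[(g − 0.39)/0.56], about 20°/s for 0.85. Divide by each circumference, 2πR, to get 0.53 rev/s at 6° and 0.29 at 11°. Use 0.29 if rates must match. Linear-speed scaling is provisional, so pilot around both limits, retain the short saccades, and adjust to the gains you measure.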